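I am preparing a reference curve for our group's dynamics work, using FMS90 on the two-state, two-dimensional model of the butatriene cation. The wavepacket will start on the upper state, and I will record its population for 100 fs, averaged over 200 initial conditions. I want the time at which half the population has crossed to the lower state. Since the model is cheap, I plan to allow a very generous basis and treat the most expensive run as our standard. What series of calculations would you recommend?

The usual approach is to loosen every spawning threshold and trust the last run, and its flaw is that omax has no loose end. Taking it up to 0.9 slows population transfer in this model, so your standard would have an artificially late half-transfer time. Taking it down to 0.1 slows transfer too.

The reason is that omax sets two opposing requirements. Where a child is spawned, its overlap with the parent has to exceed omax. Once it has been back-propagated, its overlap with the functions already present has to be under omax. A high setting throws useful children out at the first stage, and a low setting throws them out at the second.

Build your series this way.

1. Generate the 200 initial conditions once and reuse them throughout, so that changes in the curve come from the settings.

2. Fix omax at 0.6, which avoids the extra slowdown in this model. About 0.4–0.6 is reasonable, although the exact boundaries are a judgment call. Leave omax out of the convergence series.

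3. Make poptospawn 0.01 or smaller. Above 0.1, weakly populated functions are barred from spawning and population becomes trapped.

4. Run a descending series of csthresh values, for instance halving it each time. High values sharply slow the decay here, and a bad choice can matter more than omax, so this is where your generous budget belongs.

5. Overlay the whole population curve from each run on the previous one, and continue downward until they no longer change. Save the counts of accepted and rejected spawns as well. A run can conserve norm and energy while missing children it needed, so conservation cannot be your stopping rule.

6. Adopt the curve that has stopped changing with csthresh, at omax 0.6, as the group's reference. Read the half-transfer time from it and report all three settings alongside.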